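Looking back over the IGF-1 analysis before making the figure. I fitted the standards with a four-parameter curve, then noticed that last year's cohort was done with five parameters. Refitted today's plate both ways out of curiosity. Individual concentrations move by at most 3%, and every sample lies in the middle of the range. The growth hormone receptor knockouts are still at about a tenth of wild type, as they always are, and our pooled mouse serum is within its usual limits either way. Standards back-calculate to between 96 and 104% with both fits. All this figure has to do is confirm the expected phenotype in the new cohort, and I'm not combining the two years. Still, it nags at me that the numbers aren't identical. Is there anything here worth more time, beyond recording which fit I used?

No, there's nothing here worth more time. The two models draw slightly different curves through the same standards, because the fifth parameter allows asymmetry, so I shouldn't expect identical concentrations. A shift of at most 3% is within ordinary ELISA variation and negligible beside a tenfold difference. Even if the groups moved by the full amount in opposite directions, knockouts at 10% of wild type would become about 9.4 or 10.6%.

The checks that matter have already passed. The standards back-calculate well, the samples sit in the middle of the range where the model matters least, and the serum pool is within limits. Since I'm not combining years, last year's choice doesn't constrain this one.

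I'll keep the four-parameter fit, since it was my original choice and describes the standards just as well. In the methods I'll write, "IGF-1 concentrations were interpolated from a four-parameter logistic standard curve," and in my notebook I'll add that a five-parameter refit changed values by no more than 3%. Now I can make the figure.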